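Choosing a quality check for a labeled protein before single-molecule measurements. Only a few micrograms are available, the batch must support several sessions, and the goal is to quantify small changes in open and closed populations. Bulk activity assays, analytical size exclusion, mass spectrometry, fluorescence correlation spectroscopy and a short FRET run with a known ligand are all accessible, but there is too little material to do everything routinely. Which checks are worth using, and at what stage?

I'd make the short FRET run with a known ligand your routine check. It uses almost no material and directly tests whether the labeled molecules switch between open and closed.

Before labeling, run activity and intact mass on the unlabeled stock if any is spare. Use size exclusion as the cleanup after labeling, so that it doubles as your aggregation check. With only a few micrograms already labeled, skip the column unless there are signs of trouble, because you could lose much of the batch.

Qualify the batch once, before any freezing, at roughly 50 to 100 pM, with no ligand, saturating ligand and a few concentrations around the dissociation constant. A midpoint matching the unlabeled protein's affinity is good evidence that the dyes haven't shifted the equilibrium. Note the fraction that fails to respond, since inactive molecules bias populations. Apply correlation analysis too, using a nanomolar dilution if needed, to look for free dye and large aggregates, though it won't reliably reveal dimers.

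Keep a working portion on ice in the dark for the first sessions, for as long as its controls hold. Freeze the rest in single-use aliquots as concentrated as possible in low-binding tubes with about 10% glycerol. Compare each thawed one with the unfrozen reference in the condition with the lowest FRET, watching for extra bursts above E = 0.9. Freezing can create these unpredictably in labeled EF-Tu, mimicking closure, though your protein may freeze well. In each session, repeat the ligand-free and saturated measurements, and measure the conditions you're comparing from the same aliquot, in alternating order. Adding 0.01% Tween 20, if tolerated, limits losses to surfaces.

Collect about 5,000 doubly labeled bursts per condition, which gives a counting error below one percentage point. Variation between aliquots will probably be larger, so measure three early to learn what change you can detect. Set your rejection limits from unfrozen replicates, so that any thawing damage doesn't widen them.

Save the other methods for specific problems. Use size exclusion for bright, slow bursts, and mass spectrometry for odd labeling ratios or suspected clipping. A bulk assay on labeled protein is worthwhile if the ligand response is weak, but only when labeling is high, since unlabeled molecules can supply the activity. Confirm any small effect with an independent labeling before publishing.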